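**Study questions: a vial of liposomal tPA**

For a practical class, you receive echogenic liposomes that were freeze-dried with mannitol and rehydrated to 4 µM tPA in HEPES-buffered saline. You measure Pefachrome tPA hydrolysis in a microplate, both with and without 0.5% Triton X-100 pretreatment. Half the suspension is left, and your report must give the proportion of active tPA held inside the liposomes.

**1. Would nearly equal rates mean that almost nothing is inside?**

No. Enzyme enclosed in these liposomes can hydrolyze small peptides before lysis. Subtracting the two rates could give zero even when a substantial share is enclosed.

**2. What should you do with the remaining suspension?**

Prepare volume-matched samples containing buffer (A), 12 µM active PAI-1 (B), Triton (C), and Triton followed by PAI-1 (D). Allow five minutes per addition, dilute into the proportional range, and measure initial slopes. PAI-1 is a protein and blocks only accessible enzyme, so **100 × B/A** gives the enclosed percentage. Quote 100 × D/C as background, expecting a few percent.

**3. Your partner thinks any activity in B means the control failed. How do you respond?**

That activity is the quantity being sought. Show that it withstands more PAI-1, whereas free tPA and tube D are almost silenced. Results are not uniform across laboratories, so also compare A with C after correcting for Triton's effect on free tPA. A clearly higher corrected C suggests restricted substrate entry and calls for 100 × [1 − (A − B)/corrected C].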